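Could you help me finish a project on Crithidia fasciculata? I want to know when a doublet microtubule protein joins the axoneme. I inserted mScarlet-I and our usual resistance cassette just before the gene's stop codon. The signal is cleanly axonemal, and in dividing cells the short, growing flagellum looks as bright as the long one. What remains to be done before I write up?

Make a second line with mScarlet-I at the N terminus, leaving the native 3′ untranslated region intact. In Trypanosoma brucei, C-terminal fusions can localise properly yet lose their enrichment in older flagella, perhaps because that regulatory region is replaced or protein contacts change. The evidence is limited to one complex, so test whether Crithidia behaves similarly.

For each line, subtract background and divide the growing flagellum's signal per unit length by its older partner's. If both give about one, early entry is supported. If only the N-terminal line falls well below one, suspect late addition and check by immunofluorescence in untagged cells.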